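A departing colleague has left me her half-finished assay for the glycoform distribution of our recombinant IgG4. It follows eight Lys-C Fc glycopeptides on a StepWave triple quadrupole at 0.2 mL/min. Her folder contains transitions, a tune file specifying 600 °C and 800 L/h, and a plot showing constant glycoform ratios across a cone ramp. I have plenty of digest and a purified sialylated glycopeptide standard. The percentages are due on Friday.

Above all, I must optimize desolvation temperature, gas flow and capillary voltage together while measuring sialic acid loss. Her plot cannot reveal breakage that happens in the drying spray at every cone setting.

I will inject the pure standard, monitor m/z 138 and calculate F = D/(D + P), where P is the intact area and D is the coeluting area after loss of one sialic acid. My factorial will cross 350 and 450 °C, 300 and 500 L/h, and 2.5 and 3.5 kV, with three center injections. Fitting both F and P should show where loss is smallest and signal is still usable. If my LC flow needs extra gas, I will remeasure F after each increase.

Cone and offset get tuned for intensity only once I see that F ignores them, since that pattern may not hold for every peptide or source.

Finally, I will multiply each area by its reference ratio of released-glycan HILIC fluorescence fraction to MRM fraction, renormalize and check independent samples for low sialylation.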